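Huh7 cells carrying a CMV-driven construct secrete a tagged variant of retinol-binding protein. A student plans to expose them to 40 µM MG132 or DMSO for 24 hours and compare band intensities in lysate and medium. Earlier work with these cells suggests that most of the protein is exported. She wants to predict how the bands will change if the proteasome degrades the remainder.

Balancing synthesis against removal gives protein = translation rate × mRNA / (degradation rate + secretion rate). Suppose degradation accounts for one fifth of removal. Blocking it multiplies protein by only 1.25. If mRNA meanwhile falls to one fifth, protein becomes 0.2 × 1.25 = 0.25 of control, and secreted output follows.

Long, high-dose MG132 can lower transcripts despite CMV, although the evidence is limited. She should therefore measure transgene mRNA by RT-qPCR beside every blot. If both fall, degradation remains undecided, and she needs a short chase with milder treatment.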